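When two means can achieve one end, losing either may seem to cost nothing. Neurologically impaired mice can hang from an upturned cage lid as long as healthy ones, probably by hooking their hind paws and wrapping their tails around the bars. A thin rod exposes their difficulty. Any measurement of success alone can overlook a change in how it is achieved.

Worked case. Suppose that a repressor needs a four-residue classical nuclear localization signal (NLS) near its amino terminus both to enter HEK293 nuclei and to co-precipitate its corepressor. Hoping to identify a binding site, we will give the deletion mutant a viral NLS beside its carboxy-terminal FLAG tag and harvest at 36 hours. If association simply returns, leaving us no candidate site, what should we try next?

The repair introduces something much like the part removed, and the assay cannot tell which is doing the work. As a hooked paw may replace a weak grip, the viral signal may replace the native motif in binding. This explanation is untested, but rescue can conceal a real binding determinant, and we would then search the wrong parts of the repressor.

Restored association therefore does not establish an import-only role, even with the new signal at the opposite end. Unlike the mouse's extra holds, though, ours cannot just be withdrawn, because the protein must reach the nucleus. Return to the intact repressor and change only the motif's third residue, on which importin depends least. Make an alanine mutant and a milder substitution, with no added NLS. Confirm that both are nuclear, then compare their co-precipitation with wild type and the deletion. Lost association implicates the motif beyond import, whereas retained association shows only that those changes are tolerated.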